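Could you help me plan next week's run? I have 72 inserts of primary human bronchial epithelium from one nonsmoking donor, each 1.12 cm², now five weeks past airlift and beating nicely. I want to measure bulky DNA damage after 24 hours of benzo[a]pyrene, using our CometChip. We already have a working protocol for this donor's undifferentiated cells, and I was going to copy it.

Change the repair inhibitors first. You need hydroxyurea and cytarabine to accumulate breaks at adduct sites, but the customary 1 mM/10 µM raises damage in differentiated controls and squeezes your detection window. Expect to use about 0.25 mM/2.5 µM.

1. Reserve 30 inserts for a pilot, since that recommendation rests on little data. Put 0, 0.125, 0.25, 0.5 or 1 mM hydroxyurea in the basal medium throughout exposure, with cytarabine at one hundredth the molarity.
2. Rinse away mucus. At each level, give three inserts vehicle and three 85 µL of 7.5 µg/mL benzo[a]pyrene apically, in buffered saline with 0.5% DMSO. This delivers 0.57 µg/cm². Your monolayer doses may be too low.
3. Take each insert's median tail DNA. Keep a nontoxic pair that separates treated from vehicle inserts, with controls no higher than 20–30%.
4. Use the remaining inserts for 0.04–1.14 µg/cm², with and without inhibitors, giving each arm its own vehicle control. Watch barrier resistance and apical lactate dehydrogenase, especially at the top dose.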